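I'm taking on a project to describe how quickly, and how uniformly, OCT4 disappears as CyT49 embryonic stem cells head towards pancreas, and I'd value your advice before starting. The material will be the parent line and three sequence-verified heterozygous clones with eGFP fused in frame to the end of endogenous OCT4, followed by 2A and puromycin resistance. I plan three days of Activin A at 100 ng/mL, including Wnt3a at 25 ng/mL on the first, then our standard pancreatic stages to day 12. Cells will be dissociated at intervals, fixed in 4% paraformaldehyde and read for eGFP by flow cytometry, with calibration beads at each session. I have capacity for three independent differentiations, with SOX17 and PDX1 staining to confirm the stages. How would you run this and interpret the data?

Following a protein by GFP flow cytometry works best with bright, evenly expressed reporters. It assumes that fluorescence leaves with the protein and stays above background, and both assumptions need examining for a transcription factor tagged on one allele.

The tag could alter OCT4 turnover. Free eGFP persists for roughly a day and would lag, but here it is fused to OCT4 and should generally be degraded with it, while 2A separates only the resistance protein. Transcription remains under endogenous control, and division dilutes tagged and untagged protein equally. A half-life difference of a few hours would shift the curve modestly. Misplacing the decline by a whole stage would require substantial stabilisation, which nothing here suggests.

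Brightness is the other consideration. Fixation dims eGFP somewhat, and autofluorescence changes with differentiation. OCT4 is abundant enough that starting cells should be well resolved, so this mainly limits interpretation of the final dim tail. Parent cells differentiated and fixed alongside supply the appropriate background.

The plan is sound. Sample at time zero, every 12 hours through day 4, then every day or two, without puromycin during differentiation. Exclude dead cells with a fixable dye, gate singlets and keep fixation constant. Report bead-calibrated, background-subtracted median intensity, time to half the starting signal, percentage positive and full distributions for each clone. OCT4 antibody staining of parent and clones at a few time points will anchor the reporter to native protein, and SOX17 co-staining will show whether slow cells have failed to become endoderm.

Expect OCT4 to persist early in Activin, fall substantially over roughly days 2 to 5, and approach background in most cells by the PDX1 stage. A single sliding peak indicates uniform loss, whereas a persistent bright shoulder indicates delayed or undifferentiated cells. The curves can reasonably be read as the time course of OCT4 loss.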